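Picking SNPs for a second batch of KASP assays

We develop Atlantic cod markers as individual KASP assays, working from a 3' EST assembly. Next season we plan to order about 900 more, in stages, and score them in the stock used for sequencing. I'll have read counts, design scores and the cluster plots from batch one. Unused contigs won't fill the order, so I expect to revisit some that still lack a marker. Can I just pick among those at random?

I would first split them into contigs whose assay failed and contigs whose assay worked but was monomorphic, and favour the failures.

For cod EST SNPs on GoldenGate, another SNP from a failed contig delivers a marker about half the time, roughly matching an unused contig. One from a monomorphic contig delivers about a third of the time. A random pick would ignore that difference. The evidence comes from a single array and doesn't establish the pattern for KASP, so treat it as your working expectation and use your staged ordering to check it.

1. Shortlist sites with at least four reads and a minor allele frequency above 25%.
2. Go through the batch-one plots and mark each candidate's contig as failed, monomorphic or untried. Choose a different SNP whenever you revisit a contig.
3. Provisionally budget two assays per marker for failed and untried contigs and three for monomorphic ones. Keep candidates hand-picked by annotation separate, as on GoldenGate they take nearer four.
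4. Unless existing genotypes already allow the comparison, put roughly 150 assays from each group into the first stage. With much smaller groups, scatter can conceal the difference.
5. For each group, divide polymorphic markers by all assays ordered, including those that fail. If the yields are similar, forget history. If failed contigs match untried ones, continue treating them as equals.
6. If monomorphic contigs fall behind, repeat the comparison among candidates of similar depth, minor-allele read count and design score. Keep them last if they still lag, and rank on those measures if they catch up.

That last step tells you whether history adds information, but it won't identify a cause. Shared misleading reads and plain shallow coverage are both only possible explanations.

Unless your check says otherwise, spend the remaining orders on untried and failed contigs, and keep monomorphic ones for indispensable genes or spare budget.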